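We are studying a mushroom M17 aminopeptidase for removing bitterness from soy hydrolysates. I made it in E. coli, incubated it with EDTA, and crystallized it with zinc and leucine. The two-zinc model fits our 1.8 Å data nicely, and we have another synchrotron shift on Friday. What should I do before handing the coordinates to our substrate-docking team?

Spend Friday identifying the metals. Both could still be manganese from E. coli, which can mimic zinc in refinement and gives anomalous peaks near 1 Å. Its prevalence is unknown.

Rinse away free zinc by back-soaking, then check fluorescence at 5.90 keV (manganese) and 8.64 keV (zinc). Cross the zinc edge by measuring one crystal at 0.98 and 1.305 Å. Calculate each site's anomalous peak ratio, second dataset over first. About 0.2 indicates zinc, while about 1.6 indicates manganese, provided fluorescence excludes iron, cobalt, nickel, and copper. Finalize the coordinates afterwards.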